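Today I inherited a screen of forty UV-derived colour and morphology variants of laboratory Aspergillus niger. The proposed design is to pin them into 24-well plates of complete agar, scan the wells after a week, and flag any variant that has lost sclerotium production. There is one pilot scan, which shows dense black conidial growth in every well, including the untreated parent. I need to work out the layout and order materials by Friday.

To find a loss, I need a starting strain that visibly has the trait. This one hardly ever makes sclerotia on routine agar, so the proposed scans would give blanks for intact and defective variants alike.

Triton X-100 should solve that, provided I also change the base, as it fails to induce on complete or minimal agar. I will order malt extract agar and include the detergent at 1% v/v. I cannot assume that pinned wells behave like single-spore colonies, so I will use 9 cm dishes, each spread with 25–100 conidia. Six days at 30°C should then give the parent plenty of sclerotia.

I can still scan the dishes, but I will verify counts at the colony edges with the stereomicroscope and express them per well-separated colony. Every batch gets the untreated parent and detergent-free partners. I will flag a variant only if it grows reasonably on Triton while the parent responds, and I will look again on day 14 in case it is just slow. I have no firm figure for normal counts, so three independent runs will establish my baseline.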